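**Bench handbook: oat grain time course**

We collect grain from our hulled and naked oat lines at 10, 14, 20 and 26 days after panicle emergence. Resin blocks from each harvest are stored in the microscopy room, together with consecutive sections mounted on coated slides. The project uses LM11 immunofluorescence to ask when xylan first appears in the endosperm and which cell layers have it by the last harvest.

1. **Assign slides from every harvest to urea followed by NaOH, and score from these.** Arabinofuranosidase leaves three to four subaleurone layers falsely blank in differentiated grain, probably through persistent acetylation. Hidden xylan can also make deposition seem late.
2. Soak all slides in 2 M urea for 30 minutes to swell the walls, then rinse thoroughly with PBS.
3. Start NaOH at 0.1 M for 30–60 minutes at room temperature. Pilot for the weakest treatment that reaches a labeling plateau, because excess can detach sections.
4. Run neighbors in arabinofuranosidase or buffer instead, to reveal where masking occurs.
5. Give three five-minute PBS washes, or more until neutral, to protect the antibody.
6. Limit background with 30 minutes in 1% BSA in PBS.
7. Allow LM11 at least an hour at room temperature and a night at 4 °C to bind, then wash and add secondary antibody.
8. Verify specificity on unmasked slides. Xylanase and competition with wheat arabinoxylan should each erase labeling.
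9. Compare matching regions at fixed settings. Record location only, because this qualitative method cannot measure content.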